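On day three in low oxygen, natural killer cells in mixed blood cultures release their killing granules less readily than controls. By day seven that gap has closed, for reasons that remain unclear, although killing is still impaired. The later granule assay would reassure me falsely.

My other reading concerns rats whose orbitofrontal serotonin fibres are chemically destroyed. Serotonin plunges, yet can be normal three months on, probably because axons grow back. The biology differs, but both contrasts expire while the experiment is still running.

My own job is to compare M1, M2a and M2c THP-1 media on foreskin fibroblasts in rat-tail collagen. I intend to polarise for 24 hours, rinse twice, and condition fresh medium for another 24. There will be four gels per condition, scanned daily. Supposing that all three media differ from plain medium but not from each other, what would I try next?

I too would be judging a provoked response by its aftermath. My equivalent of day three, or the freshly lesioned cortex, is the first day of polarisation, when M1 cells pour out TNF-α, IL-1β and IL-18. Rinsing removes those, while IL-8, MCP-1 and TGF-β keep coming. I could have active media and still wrongly call the subsets interchangeable.

Moving the harvest forward helps in both of those fields, but would bring LPS and IFN-γ onto my gels, where they have effects of their own. I'll therefore quantify the 0–24 hour secretions across three batches and make recombinant mixtures at the mean levels, minus the polarising agents. Each mixture, recombined with agents aged for a day without cells, should mimic its original medium. If it does, I'll compare the mixtures alone at 72 hours, favouring 2.5% serum.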